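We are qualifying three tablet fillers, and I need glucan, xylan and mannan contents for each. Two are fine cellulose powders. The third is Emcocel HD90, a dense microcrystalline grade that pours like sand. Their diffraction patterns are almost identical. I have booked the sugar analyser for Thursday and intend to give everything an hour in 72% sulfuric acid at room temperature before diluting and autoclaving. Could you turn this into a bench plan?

Give the HD90 a longer swell. Coarse agglomerates can survive an hour, probably because acid enters them slowly, and matching crystallinity offers no assurance. You would underestimate glucan and overstate hemicellulose's share.

1. Ball-mill and dry the HD90, then accurately weigh triplicates of about 5 mg.
2. Wet each fully with 50 µL of 72% (w/w) acid and leave for four hours at room temperature, mixing occasionally. Run one-hour sets of all three fillers alongside.
3. Carefully add 1.45 mL of water and autoclave at 121 °C for an hour with sugar recovery standards.
4. Centrifuge, inspect for pellets and analyse the supernatants.
5. Multiply each sugar's total mass by 0.90 for hexoses or 0.88 for pentoses, divide by its standard's fractional recovery, and express it as a percentage of the dry powder weighed.

More glucose with steady xylose and mannose shows that an hour was too short, while falling xylose indicates degradation. This check matters because support for four hours is limited. Some 6–7% may remain missing, so check lignin and extractives and report the gap without normalising.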